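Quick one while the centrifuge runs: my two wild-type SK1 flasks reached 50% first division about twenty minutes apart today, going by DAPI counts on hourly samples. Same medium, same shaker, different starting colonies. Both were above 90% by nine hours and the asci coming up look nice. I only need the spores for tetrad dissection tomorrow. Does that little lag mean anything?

No, twenty minutes is ordinary variation between SK1 cultures, and about the limit of what hourly DAPI counts can resolve. A small difference in density or growth during presporulation would easily account for it.

With both above 90% and making good asci, use either flask. Leave them shaking overnight so the spores finish maturing, and dissect tomorrow as planned.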